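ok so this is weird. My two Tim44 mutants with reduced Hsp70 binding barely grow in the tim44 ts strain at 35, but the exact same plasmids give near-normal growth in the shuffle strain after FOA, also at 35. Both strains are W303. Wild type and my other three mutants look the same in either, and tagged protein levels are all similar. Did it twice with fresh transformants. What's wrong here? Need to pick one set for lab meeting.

Probably nothing is wrong, and I'd show the shuffle set as the main result. It tests each mutant as the only Tim44, whereas the ts strain can still contain the ts protein. My best guess is that this protein lingers at 35 and competes for Hsp70 or the translocase, or forms poorly functioning complexes with your mutants. Wild type can overcome that, but mutants with weakened Hsp70 binding may not, even though they bind well enough alone. That would explain why just those two differ, and your tag blot wouldn't show the untagged ts protein. Not every ts protein interferes like this, so it needs testing for your allele.

Before trusting the shuffle, check that wild-type TIM44 is really gone. FOA survivors can keep it through a ura3 mutation or recombination onto the mutant plasmid. Confirm that empty vector gives no growth on FOA, then amplify and sequence TIM44 from a few survivors, using primers that would detect either copy. Confluent growth on FOA, comparable to wild type, argues against both rare recombinants and suppressors, while scattered papillae would be suspicious.

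The direct test is to put the ts allele on a second CEN plasmid into the shuffled strains, alongside empty vector, and spot tenfold dilutions at 25, 30 and 35 on the same medium. If it impairs only those two mutants, you have shown interference. If it doesn't, suspect another mutation in the ts strain, since both being W303 doesn't make them identical. Covering that strain with a wild-type plasmid, deleting its ts allele and repeating the shuffle would settle that.

For lab meeting, keep the ts result on one extra slide, and say that the two mutants support near-normal growth alone but fail in the ts background, with competition as the working explanation. Near-normal growth can still hide an import defect, so try the shuffled strains at 37 on glycerol next and blot for accumulated Hsp60 or Mdj1 precursor.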